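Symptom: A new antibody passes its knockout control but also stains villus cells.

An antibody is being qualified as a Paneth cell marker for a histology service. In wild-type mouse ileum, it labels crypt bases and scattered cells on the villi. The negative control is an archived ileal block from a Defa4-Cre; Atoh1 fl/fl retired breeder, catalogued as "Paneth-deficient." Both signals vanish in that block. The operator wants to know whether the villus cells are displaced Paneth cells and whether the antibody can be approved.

Likely cause: The control block may lack several cell types. This cross provides Paneth-deficient tissue at 6–10 weeks, but at about six months and beyond, expect widespread loss of small intestinal secretory cells. An antibody that also binds goblet or enteroendocrine cells would then give an equally blank section. Withhold approval until the block itself has been validated.

Procedure:

1. Look up the donor's age at collection and confirm the gut segment. The genotype alone does not tell you what the block contains.
2. Treat all Atoh1-dependent lineages as potentially missing. In an old donor, expect mainly enterocytes in the ileum, with few or no Paneth, goblet, or enteroendocrine cells. Its colon should have the normal cell types, which do not include Paneth cells.
3. Stain serial sections with established antibodies to MUC2, chromogranin A, DCLK1, and lysozyme. Run the donor's colon, if available, as a positive control for the first three, and wild-type ileum for lysozyme.
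4. Read DCLK1 independently. Ileal tuft cells can develop without Atoh1, so their survival does not show that other lineages survived.
5. Count each cell type per crypt-villus unit in young and old mutant blocks and age-matched controls. Relabel the archive with ages and observed deficits.
6. Retest the antibody on young mutant ileum shown to lack only Paneth cells, and co-stain wild-type tissue to identify the villus cells. Signal in goblet or endocrine cells rules out Paneth specificity.
7. Confirm a pass on tissue from an independent Paneth ablation model in which recombined cells are killed.

Caution: Support for the age effect is limited and descriptive, and it comes from animals that also overexpressed TNF. No age cutoff can replace staining, particularly in uninflamed tissue. Blocks from other conditional lines require their own checks and may show no such change.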